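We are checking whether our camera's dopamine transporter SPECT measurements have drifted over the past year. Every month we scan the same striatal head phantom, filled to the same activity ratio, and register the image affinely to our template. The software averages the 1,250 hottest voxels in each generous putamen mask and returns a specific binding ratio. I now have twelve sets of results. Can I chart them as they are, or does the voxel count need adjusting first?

You can chart them as they are. A fixed count causes trouble when heads of different sizes are compared, because affine registration leaves smaller heads with disproportionately large striata and inflated ratios. For such patients, you would scale the count by the native-to-template determinant raised to 0.6.

You scanned one phantom throughout, so its head and striatal volumes never changed, and 1,250 voxels sample the same share each month. Confirm the alignments, plot each side's ratio against date, and investigate any trend or value outside your usual repeatability limits.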